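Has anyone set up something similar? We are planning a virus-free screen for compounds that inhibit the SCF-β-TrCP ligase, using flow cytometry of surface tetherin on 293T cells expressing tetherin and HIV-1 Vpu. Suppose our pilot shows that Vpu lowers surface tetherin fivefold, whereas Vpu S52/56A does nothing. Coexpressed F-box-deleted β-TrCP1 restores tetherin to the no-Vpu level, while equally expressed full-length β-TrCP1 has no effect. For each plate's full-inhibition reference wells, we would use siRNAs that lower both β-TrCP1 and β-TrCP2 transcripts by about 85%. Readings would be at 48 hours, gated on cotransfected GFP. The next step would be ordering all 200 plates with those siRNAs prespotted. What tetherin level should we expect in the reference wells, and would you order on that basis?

Your antibody reports how much tetherin is at the cell surface, which depends on delivery, internalization and recycling as well as destruction. Vpu can lower that signal by holding tetherin inside the cell, even when degradation stops. The reference wells will therefore recover fully only if the ligase is needed for the rerouting too.

The serine mutant seems to support that, but those phosphorylated serines lie in a part of Vpu that also helps engage clathrin adaptors. Losing them could disable both trafficking and ligase recruitment.

The F-box deletion looks like independent confirmation, yet that protein binds the same serines. An abundant, stable binder could cover the region and exclude the adaptors. Your full-length control argues somewhat against simple covering, but full-length protein assembles into a working ligase and may cycle off Vpu or turn over differently. Equal expression does not guarantee equal occupancy. Both pilot results could therefore arise without surface removal requiring ligase activity.

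Knockdown removes the binder and leaves that region exposed, so I would expect rerouting to continue, though labs have had mixed results on whether Vpu needs β-TrCP to lower surface tetherin. The remaining 15% of transcript might also supply enough protein for substantial degradation at 48 hours. Both effects would keep staining low.

Other explanations worry me less. Targeting both paralogues handles redundancy, GFP gating largely excludes untransfected cells, and the fivefold window shows that staining can detect a rescue.

My forecast is that the reference wells will sit around 20 to 40% of the no-Vpu level, against 20% with Vpu alone, so I would not order yet. Run one plate with the exact prespotted siRNAs beside nontargeting siRNA and your pilot controls, and confirm ligase inhibition in matched wells by accumulation of phosphorylated β-catenin. If that accumulates while tetherin stays low, the screen itself would probably miss true ligase inhibitors. I am fairly confident that rescue will fall well short of complete, though less sure of the exact level.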